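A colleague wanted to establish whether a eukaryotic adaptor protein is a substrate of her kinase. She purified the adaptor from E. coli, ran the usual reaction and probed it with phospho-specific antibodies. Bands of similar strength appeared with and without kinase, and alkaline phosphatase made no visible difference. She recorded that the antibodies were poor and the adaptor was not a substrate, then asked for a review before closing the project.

Neither conclusion follows yet. Host kinases in E. coli can phosphorylate a protein with no kinase domain on serine, threonine and tyrosine, and that background can conceal a real increase. It can also withstand phosphatase treatment. How frequently it occurs is unknown, so she should test her own material.

The priority is mass spectrometry of the untreated batch used in the assay, taking each band separately and searching all three residues. Phosphopeptides would show that phosphate is really present. Lambda phosphatase is worth trying, provided she verifies its effect and removes or inhibits it afterwards.

She should then assay that same batch with gamma-labelled radioactive ATP, which reports only fresh transfer, alongside no-substrate, no-kinase and inactive-kinase reactions. If she stays with blots, she should divide unsaturated signals by substrate amount and subtract the no-kinase value from the complete-reaction value. Only a reproducible gain requiring ATP and active kinase counts.

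Any site map also needs untreated protein run in parallel. Sites that emerge or strengthen are candidates, to be confirmed by reduced labelling after mutation.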